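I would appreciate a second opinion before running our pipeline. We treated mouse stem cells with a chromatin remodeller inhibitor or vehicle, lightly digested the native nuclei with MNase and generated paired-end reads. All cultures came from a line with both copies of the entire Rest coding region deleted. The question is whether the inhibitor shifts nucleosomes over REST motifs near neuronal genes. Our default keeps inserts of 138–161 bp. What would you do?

I would run the default. The reason to abandon it at these motifs would be occupancy by the REST complex, which in mild native digests can be accompanied by central fragments around 122–137 bp and somewhat above. These can contaminate a nucleosome track, making it necessary to rely on longer inserts. Both of your groups lack the Rest gene, however, so REST cannot supply that signal in either. Restricting the analysis to long inserts would cost depth for no benefit.

First make sure that inhibitor and vehicle samples show comparable digestion. Then take your 138–161 bp inserts, centre the coordinates on each motif and sum midpoints in 10 bp intervals. Average across three adjacent intervals and normalise each curve to its own mean over the displayed region. Compare peak locations and spacing between treatments, checking that replicates agree. This scaling tells you where nucleosomes sit, but does not measure their absolute abundance.

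Fragment sizes at regulatory sites have not been consistent from lab to lab, so inspect a length-by-position plot as routine quality control. If your nucleosomes fall within the window, carry on with it.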